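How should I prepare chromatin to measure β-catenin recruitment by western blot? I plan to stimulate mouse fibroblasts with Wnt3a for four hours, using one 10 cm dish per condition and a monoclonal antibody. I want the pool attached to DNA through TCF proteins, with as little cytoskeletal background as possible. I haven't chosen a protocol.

You need a stringent cleanup that spares an indirect attachment. Unfortunately, conditions that dislodge contaminants also tend to dislodge real partners that bind reversibly. Washed preparations of a myosin motor can lack calmodulin, a partner it needs for full speed, probably because it dissociates during washing. Your cleanest pellet might likewise understate β-catenin recruitment, with its histones all present.

I'd treat that as something to test. The precedent is YAP1, another indirectly bound regulator, and labs differ unaccountably on how much of it washes out. Standard fractionation, backed by immunofluorescence, remains fine for following its nuclear entry.

For stringently washed chromatin, borrow the YAP1 approach. Crosslink rinsed, intact cells in 6 mL PBS with fresh 1 mM DSP for 30 minutes. Quench for 15 minutes with 180 µL of 1 M Tris, pH 8.0, lyse in buffer containing 6 M guanidine, and pellet. Rinse five times with PBS, then sonicate and heat in sample buffer with DTT. Validate with a dish lacking DSP, an actin blot and matched imaging. Since DSP might also trap junctional β-catenin, check cadherin depletion and confirm that micrococcal nuclease releases β-catenin from an unreduced pellet before calling it chromatin-bound.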